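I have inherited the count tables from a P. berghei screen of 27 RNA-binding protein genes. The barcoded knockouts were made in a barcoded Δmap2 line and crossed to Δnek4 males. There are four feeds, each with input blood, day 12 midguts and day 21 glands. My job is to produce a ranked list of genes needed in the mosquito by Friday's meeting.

The natural first move is to convert everything to fractions of total reads and rank gland-to-blood ratios. But about half the input reads belong to Δmap2, and if those decline, every target appears to rise.

I have reason to expect that. In this cross, Δmap2 tends to sit tightly at 50% in blood, then drop and fluctuate in both mosquito tissues. Faulty sporozoite development is suspected, although support is too slim to predict the size of the drop.

So I will first plot Δmap2 reads/(Δmap2 + all target reads) for all twelve samples. If the mosquito points lie lower or spread further than the blood points, I should question the parent line before blaming the sequencer.

For the ranking, I will use only target reads in the denominator and compare each sample with its own feed. That removes the inflation but leaves any genetic interaction with Δmap2, so Friday's list must be marked provisional. I will propose piloting Δhap2 with the same plot, repeating the screen there, and confirming candidates as clones.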